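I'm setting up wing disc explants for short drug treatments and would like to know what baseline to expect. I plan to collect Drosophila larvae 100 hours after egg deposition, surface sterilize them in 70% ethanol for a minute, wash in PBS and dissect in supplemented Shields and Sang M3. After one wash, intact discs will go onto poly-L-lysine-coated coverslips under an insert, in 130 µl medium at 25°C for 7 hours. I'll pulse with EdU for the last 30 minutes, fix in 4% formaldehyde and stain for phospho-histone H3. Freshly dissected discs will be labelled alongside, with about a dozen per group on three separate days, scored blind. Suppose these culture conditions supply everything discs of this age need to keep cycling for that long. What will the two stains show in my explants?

Your two stains depend on slightly different things. EdU needs to reach living cells and be incorporated during S phase, while phospho-histone H3 marks cells in mitosis at fixation. Short EdU pulses are most straightforward in cultured monolayers, where every cell is exposed and the cycles are asynchronous, so it is worth asking whether a disc shares those properties.

It largely does. A disc is a thin epithelial sac whose basement membrane admits small molecules, and its cells at 100 hours are still cycling asynchronously. A coverslip and insert could slow access, but they would have to delay it for much of the 30-minute pulse to matter. Diffusion over roughly 100 µm takes seconds to minutes, so this should be minor provided you replace the medium under the insert with EdU medium.

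I also considered lasting damage from sterilization and dissection. A minute in ethanol acts on the larval cuticle, which protects the discs, and you wash it off before opening the animal. Dissection can injure tissue near the stalk or a tear, but it would have to damage much of each disc to change the overall result. That is unlikely in intact specimens, and your fresh discs share that handling.

Given that the culture supports cycling, expect both stains to look broadly like those of fresh discs. EdU should label many nuclei across the pouch, hinge and notum, while phospho-histone H3 marks far fewer, scattered cells, roughly 1 to 2%, mostly near the apical surface. You may see a poorly labelled stripe along the future wing margin, where cells normally arrest in late third instar, and a modest decline as the discs age. Neither indicates culture failure. Seven-hour vehicle-treated explants should give you a usable baseline for the drugs.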